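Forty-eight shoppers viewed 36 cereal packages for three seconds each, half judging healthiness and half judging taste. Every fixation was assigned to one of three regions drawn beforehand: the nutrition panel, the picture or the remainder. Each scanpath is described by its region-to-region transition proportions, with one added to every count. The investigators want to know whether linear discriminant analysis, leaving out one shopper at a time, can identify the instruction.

We start by asking where randomness enters. When gaze states are hidden and estimated from random starting values, the seed can change significance, and the whole analysis must be repeated across seeds. Here the regions were drawn beforehand, so every state is observed.

A shopper in region i moves to region j with probability a(i,j). Given n(i,j) such moves, the log likelihood is Σ n(i,j) log a(i,j). Maximizing it with each row summing to one gives n(i,j)/N(i), where N(i) counts all transitions from i. Adding one per cell yields

a(i,j) = [n(i,j) + 1]/[N(i) + 3].

This expression contains no starting value. The folds and the discriminant are deterministic too, so refitting would reproduce the same accuracy, and one fit suffices.

Proceed with the ordinary test. Cross-validate each package, deriving scaling and any dimension reduction from training shoppers, and average the accuracies. Repeat for 2,000 shuffles of the shoppers' labels, checking that these center near 50%. If b shuffled averages match or beat the observed one, report p = (1 + b)/2,001.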